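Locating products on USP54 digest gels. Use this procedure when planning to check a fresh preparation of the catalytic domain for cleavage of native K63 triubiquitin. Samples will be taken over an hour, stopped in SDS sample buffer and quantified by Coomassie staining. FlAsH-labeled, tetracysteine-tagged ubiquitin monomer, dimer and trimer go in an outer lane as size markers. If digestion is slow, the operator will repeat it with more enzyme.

FlAsH causes trouble when it labels the K63 trimer that the USP54 catalytic domain is asked to cut. Cleavage is then impaired, which calls for a matched comparison with unlabeled chains before adding enzyme, and sometimes a change to TAMRA chains. Here the labeled material is confined to a marker lane and never enters the reaction. The ordinary procedure applies.

1. Prepare native trimer for a final concentration of 3 µM, and set aside a portion without enzyme. This control reveals any shorter chains already in the stock.

2. Start the digest with 300 nM USP54 and hold the temperature constant, so that runs can be compared.

3. Transfer equal volumes into SDS sample buffer at 0, 5, 10, 30 and 60 minutes. Denaturation stops cleavage, so each lane represents a defined time.

4. Load the samples in order, with the control at one end and the FlAsH markers at the other. Leave an empty well beside the markers to keep spillover from being counted as product.

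5. Use a gel that resolves small proteins, and stop the run before free ubiquitin leaves it. You need to see all three species.

6. Image the fluorescent markers before fixing, then stain with Coomassie and align the images. Treat the markers as approximate, since their tags add mass. The control lane gives the exact position of native trimer.

7. Measure the trimer band at each time relative to time zero, and confirm that dimer and monomer appear as it fades. These bands all come from native substrate, so they report the activity you want.

8. Accept the time course if it shows clear, progressive cleavage. If too little is cut to measure, raise the enzyme concentration as planned and run the next gel with the same FlAsH markers.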